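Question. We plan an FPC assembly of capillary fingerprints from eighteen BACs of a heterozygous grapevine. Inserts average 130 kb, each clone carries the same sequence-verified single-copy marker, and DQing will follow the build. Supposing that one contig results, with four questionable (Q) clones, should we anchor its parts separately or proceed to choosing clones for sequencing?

Model answer. Assembly and DQing both rely on band matching, and related tests can fail together. Calcium and chemically similar strontium, for instance, can both miss working channels with damaged calcium-binding sites.

In whole-genome maps, unrelated regions with similar bands can stay joined through DQing, leaving 20% or more Q clones. That warning has a mixed record across labs and needs checking in each such map.

However, a chimera requires clones from two places. These eighteen all contain one single-copy sequence, so they truly overlap, whatever their Q fraction. Proceed to choosing clones, without further anchoring.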